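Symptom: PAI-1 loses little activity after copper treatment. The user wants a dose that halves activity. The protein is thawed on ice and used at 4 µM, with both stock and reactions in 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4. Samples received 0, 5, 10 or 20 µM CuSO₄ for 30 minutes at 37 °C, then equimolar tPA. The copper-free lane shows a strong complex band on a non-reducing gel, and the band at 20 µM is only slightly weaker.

Most people would first try more copper, and that is the right move here.

A weak response can mislead when PAI-1 is challenged in a stabilising buffer containing 250 mM ammonium sulfate. That much salt pushes the 30-minute midpoint above 1000 µM, and the remedy is to lower it to about 100 mM for the exposure. These reactions are already at 100 mM, and the stock brings in no excess. The midpoint should be somewhere near 150 µM, so a series ending at 20 µM simply stops too early.

Keep the buffer and run 0, 20, 50, 100, 200, 400 and 1000 µM CuSO₄. Adjust the pH of the solutions beforehand, since copper can lower it by about 0.2 units. Use the same incubation and tPA addition as before. Subtract background from each complex band and divide by the value for the incubated copper-free sample. Plot the fractions against log copper and read off the concentration at 0.5. Treat 150 µM only as a guide, and confirm your own value with a repeat.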